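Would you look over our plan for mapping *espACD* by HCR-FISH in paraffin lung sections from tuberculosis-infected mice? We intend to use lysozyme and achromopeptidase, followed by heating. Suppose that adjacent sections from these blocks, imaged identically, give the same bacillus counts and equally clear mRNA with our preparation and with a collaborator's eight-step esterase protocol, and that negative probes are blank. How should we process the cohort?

Use your own preparation. The concern in this tissue is that a visible 16S signal can give false reassurance. Heat retrieval alone misses bacilli that become apparent after sequential glycosidases, SDS, proteases, acid, mycolate esterases and lysozyme. How much that adds over simpler digestion varies from one laboratory to another, which is why each should examine its own material. The cue to change is rRNA staining with little specific signal from a transcript known to be present.

The comparison you describe is that examination. Equal counts mean the longer procedure is finding no additional bacilli, and equally clear mRNA over blank controls means you can already read your target. That holds whichever way the reagents act. Purifying two esterases and adding hours of incubation would buy you nothing.

Keep fixation, section thickness, mountant and microscope settings constant, protect against RNases, and carry your usual controls in each batch. Process the whole cohort with lysozyme and achromopeptidase, followed by heating.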